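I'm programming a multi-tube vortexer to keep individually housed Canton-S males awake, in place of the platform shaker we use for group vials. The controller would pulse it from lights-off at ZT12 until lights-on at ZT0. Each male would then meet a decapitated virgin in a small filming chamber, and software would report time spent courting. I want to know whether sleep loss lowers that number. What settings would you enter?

Enter a 16-hour run. Shaking Canton-S males from ZT12 to ZT0 leaves morning courtship nearly normal, so that program could wrongly suggest sleep is irrelevant. Twelve hours at ZT16-ZT4 reduces courtship, while 16 hours impairs it severely.

Pulse one rack for about 15 seconds per minute during ZT12-ZT4. Run a second at the same intensity for 30 seconds per minute during ZT20-ZT4, which matches total shaking and finishing time. Keep a third away from the vibration. Film all three groups for ten minutes, starting about half an hour after the pulses stop.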